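When part of a sample gives no signal, was the target missing before you prepared it? In Toxoplasma cysts, detergent kept in the staining buffers lets antibodies in, but can also wash a membrane-associated protein off the edge of older cysts. Young cysts mostly retain it, so the loss passes for development.

In yeast, an antibody against RNA–DNA hybrids can find them at a constantly expressed gene and overlook them at one just switched on. The latter probably come undone as the DNA is extracted and digested. In both cases, uniform handling gives unequal losses that resemble biology.

Consider this imaging request.

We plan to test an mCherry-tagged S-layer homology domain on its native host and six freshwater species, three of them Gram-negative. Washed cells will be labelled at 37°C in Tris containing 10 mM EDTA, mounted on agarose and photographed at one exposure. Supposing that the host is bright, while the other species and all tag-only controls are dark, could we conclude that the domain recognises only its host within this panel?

All these specimens would pass through a treatment that some surfaces withstand better than others, so the images could rank durability as much as recognition. EDTA stands where the detergent did, with lipopolysaccharide and S-layers as the vulnerable edge. Your host, like the constantly expressed gene, vouches only for itself. Its labelling may even strengthen while genuine binders of either Gram type go dark, probably through loss of surface ligands. You could therefore claim host binding, but the six others would remain unresolved.

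We ask users to bring untreated cells of every species, including presumed negatives. Unlike the hybrids, these targets need no extraction, so leaving out EDTA provides the comparison. Stain half of each culture with it and half without, using roughly 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour, followed by two washes. Score intact cells only. Report a species as bound if its untreated half labels, and as showing no detectable binding only if neither half does.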